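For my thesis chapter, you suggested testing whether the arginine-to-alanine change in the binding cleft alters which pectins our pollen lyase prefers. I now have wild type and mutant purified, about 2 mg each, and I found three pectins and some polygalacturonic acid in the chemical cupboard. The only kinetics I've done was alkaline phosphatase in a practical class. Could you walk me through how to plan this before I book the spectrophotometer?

Plan to measure initial rates for both enzymes on all four substrates, then ask whether each pectin's rate relative to polygalacturonic acid (PGA) changes in the mutant. That separates altered preference from a general loss of activity.

1. Measure each pectin's degree of methylation by titration, as labels can be wrong. Ideally you want roughly 30, 60 and 85%, from one source, without amidation or added sugar. If yours are all similar, buy a series.

2. Check all four by size exclusion chromatography. Some lyases run faster on shorter chains, which can mimic a methylation preference. Four substrates are too few to separate the two statistically, so compare those of similar size and replace any badly fragmented one.

3. Make 0.5% stocks in water, neutralising the PGA to dissolve it, and match them by galacturonic acid content. Add buffer just before use, because alkali demethylates and cleaves pectin.

4. Assuming it's a pectate lyase, start with 0.5 mg/mL substrate, 50 mM Tris, pH 8, and 0.5 mM calcium chloride at 30 °C. Follow A232 in quartz for five to ten minutes. As with phosphatase, the early straight slope is your rate, and an increase of 0.046 in a 1 cm cell is about 10 µM product.

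5. Book half a day for a pilot. Try 1, 5 and 20 µg in 0.5 mL, aiming for 0.01 to 0.05 absorbance units per minute, and check that doubling the enzyme doubles the rate. The mutant may need more.

6. Book a full day for the comparison. Triplicates make 24 runs, plus blanks without enzyme for each substrate. At 10 µg per run, that uses only 120 µg of each protein. Alternate the enzymes, and repeat your first reaction last to catch activity loss.

7. Book two days for kinetics even if nothing shifts. Methylation can change Km much more than Vmax, so a preference can vanish or reverse with substrate concentration. Run about seven concentrations from 0.01 to 2 mg/mL on PGA and the most informative pectin of similar size. Fit Michaelis-Menten curves and compare apparent Km and kcat/Km. If they won't saturate, report only kcat/Km, from the slope at low substrate.

If the arginine binds a substrate carboxylate, expect the mutant to lose more activity on PGA than on methylated pectin. If it's inactive on everything, check its folding and that you haven't replaced the conserved catalytic arginine.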